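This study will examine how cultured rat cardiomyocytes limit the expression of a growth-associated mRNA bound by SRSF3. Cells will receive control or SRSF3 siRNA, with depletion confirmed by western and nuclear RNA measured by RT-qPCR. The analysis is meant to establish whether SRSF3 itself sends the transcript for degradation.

We will first blot RBM7, ZCCHC8 and MTR4 alongside SRSF3. SRSF3 knockdown can deplete this exosome adaptor, NEXT, potentially stabilizing even bound RNAs indirectly, although that is not established for cardiomyocytes. We will also quantify a known NEXT substrate in nuclear RNA, using knockdown of the exosome subunit RRP40 as the positive control.

Standard interpretation will apply if that control raises the substrate and SRSF3 knockdown changes neither substrate nor subunits. Failing that, we will report both direct and indirect explanations until an experiment preserving NEXT distinguishes them.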